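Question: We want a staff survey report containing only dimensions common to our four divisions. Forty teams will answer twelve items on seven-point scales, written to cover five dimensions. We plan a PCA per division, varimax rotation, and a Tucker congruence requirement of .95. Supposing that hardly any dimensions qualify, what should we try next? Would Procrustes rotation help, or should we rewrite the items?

Best answer: Notice that your rule demands close agreement among solutions that were each fitted without reference to the others. Whenever that is done, every solution soaks up the accidents of its own data. Its axes may also combine what is universal with what is local, in different proportions each time. Agreement then understates what the sources really have in common.

Your divisions could have precisely the same workload dimension and still return a congruence of .89. You would drop it from the report, or rewrite perfectly good items. Procrustes rotation helps somewhat, but even rotation to maximal congruence can leave exactly shared components below .95 about half the time with moderately noisy data.

So the next thing to try is imposing the sharing and seeing what it costs, using common and cluster-specific simultaneous component analysis. Standardize items within teams and treat divisions as clusters. Fit all the data with five components, letting zero, one, and so on up to five be division-specific while the rest have identical loadings. Plot explained variance against the number set free. If it climbs until two are free and then flattens, the other three are your common dimensions. Rotate those separately from the specific ones and build the report on them.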